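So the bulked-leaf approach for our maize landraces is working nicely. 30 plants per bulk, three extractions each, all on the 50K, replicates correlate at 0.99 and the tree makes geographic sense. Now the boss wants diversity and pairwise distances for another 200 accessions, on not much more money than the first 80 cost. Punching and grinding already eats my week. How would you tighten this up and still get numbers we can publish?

Drop to one extraction and one array per accession, since at 0.99 your replicates add little. Keep 30 plants, because plant sampling now limits precision. Duplicating 20 accessions with different plants and adding two previous DNAs per plate gives about 226 arrays, against your original 240, with error and batch estimates for reviewers.

First, rerun the original 80 using single replicates and confirm that distances and diversity rankings hold. For speed, stack leaves, punch one small disc per plant into a single tube, freeze-dry and bead-mill in racks.

Report expected heterozygosity and modified Rogers' distances, noting the array's ascertainment bias. If you haven't checked accuracy against individuals, genotype the 30 plants from one or two bulks, because replicates can agree while sharing a bias. Bulks can exaggerate distances, possibly because rare alleles read as absent. Calculate heterozygosity and distances to the same other accessions both ways, and report the difference, which a high correlation can hide.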